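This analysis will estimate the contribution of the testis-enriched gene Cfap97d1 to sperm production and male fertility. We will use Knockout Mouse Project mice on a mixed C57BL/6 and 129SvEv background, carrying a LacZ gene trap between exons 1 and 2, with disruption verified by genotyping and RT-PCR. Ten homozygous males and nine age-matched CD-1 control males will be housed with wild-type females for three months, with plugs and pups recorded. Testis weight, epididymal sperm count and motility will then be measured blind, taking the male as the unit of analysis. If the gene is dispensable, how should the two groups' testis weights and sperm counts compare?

The controls are CD-1, an outbred stock, whereas the mutants have a C57BL/6 and 129SvEv background. CD-1 males are larger and generally have heavier testes and higher sperm output. Strain differences in these traits can reach roughly tens of percent, as large as a plausible knockout effect. Even if Cfap97d1 is dispensable, we should therefore expect the mutants to have lighter testes and probably lower counts.

Age matching and blinding will not remove this difference, and adjusting for body weight will not reliably correct it. Because genotype and strain coincide completely, a significant deficit could not be assigned to the gene. Near-complete sterility or immotility would exceed ordinary strain variation, but modest differences in motility or litter size would remain ambiguous.

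We will therefore replace the CD-1 controls with wild-type littermates from heterozygous crosses, mating both groups to females of one strain. Against those controls, a dispensable gene should give similar testis weights and sperm counts, and a consistent deficit would support a role in sperm production.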